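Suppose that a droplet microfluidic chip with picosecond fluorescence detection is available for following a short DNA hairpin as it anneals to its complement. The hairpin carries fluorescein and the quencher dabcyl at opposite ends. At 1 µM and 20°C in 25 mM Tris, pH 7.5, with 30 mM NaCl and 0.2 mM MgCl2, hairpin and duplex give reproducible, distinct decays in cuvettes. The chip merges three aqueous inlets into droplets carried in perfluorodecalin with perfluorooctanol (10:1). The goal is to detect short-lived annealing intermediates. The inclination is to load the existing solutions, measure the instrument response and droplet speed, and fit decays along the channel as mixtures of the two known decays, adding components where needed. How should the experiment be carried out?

Fitting mixtures of two known decays assumes that each species behaves in a droplet as it does in a cuvette. The buffer is unchanged, but the surface area is vastly greater. For an illustrative droplet 50 micrometres across, 1 µM corresponds to one molecule per 200 square nanometres of interface, so there is room for much of our DNA to adsorb. Charged DNA will not dissolve in perfluorodecalin, which dismisses extraction, but hydrophobic dabcyl could hold it at the surface, and perfluorooctanol provides no protective polymer layer. Adsorption could separate dye from quencher or alter the hairpin's folding. A new decay would then grow with droplet age, looking just like an intermediate.

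We also need annealing to occur during transit. At this low salt, the strands repel each other and the stem must open. A rate constant of a thousand to a hundred thousand per molar per second would give half-times from about seventeen minutes to ten seconds at 1 µM. A channel covering a few seconds might therefore show little reaction, and intermediates that form slowly but disappear quickly would barely accumulate, however fast the detector.

Photobleaching is less worrying because each droplet crosses the beam only briefly. Fluorescein is sensitive to pH, but 25 mM Tris in every inlet should keep that steady.

I would therefore not load and fit straight away. The interface is a plausible risk of uncertain size, and slow annealing is a likely one. First, we should run hairpin alone and preformed duplex separately along the whole channel, requiring their decays to stay constant and match the cuvette references, and moving to a PEG-based fluorosurfactant if they do not. Second, we should time annealing in a cuvette and choose the complement excess and residence time to match. We can then fit the reaction, treating an extra component as a candidate intermediate only if it is absent from both droplet controls.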